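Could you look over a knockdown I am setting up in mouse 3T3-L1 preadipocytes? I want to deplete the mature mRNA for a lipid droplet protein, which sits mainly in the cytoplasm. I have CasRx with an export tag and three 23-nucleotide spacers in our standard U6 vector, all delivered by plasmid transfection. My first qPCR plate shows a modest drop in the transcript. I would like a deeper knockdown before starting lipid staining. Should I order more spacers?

Keep your spacers for now and change how they are expressed. U6 guides remain mostly in the nucleus, and tagging the protein for export does not fix that. Your cytoplasmic CasRx is probably short of guide, and new spacers in that vector would face the same shortage. A modified U1 cassette makes capped guides that the cell exports.

1. Begin the cassette with about 400 bp of the human U1 snRNA promoter.
2. Make the first transcribed base adenosine. Guanosine works less well, and pyrimidines scatter the start site.
3. Put the CasRx direct repeat, followed by your 23-nucleotide spacer, in place of the entire snRNA body. Retain neither stem-loop 4 nor the Sm site, which would send the RNA back into the nucleus.
4. Follow the guide with the native U1 downstream region, about ten nucleotides.
5. End with the U1 3′ box. It directs end processing, so you need no polymerase III terminator or polyadenylation signal.
6. Use CasRx without localisation tags. It must lack nuclear localisation signals, and this orthologue tends to do better untagged than with an export tag.
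7. Transfect each spacer in U1 and U6 form with that same protein. Normalise the target to a reference gene, then to a non-targeting guide driven by the matching promoter.
8. To confirm export, perform RNA FISH against the guide with CasRx co-expressed. Unbound U1 guides seem to be unstable, so a dim signal without protein says little about the cassette.

The evidence for this approach is from transiently transfected human lines, mostly with reporters. Step 7 is therefore your test of whether it helps with an endogenous mouse transcript. Take the best combination into lipid staining, and order more spacers only if all three remain weak.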